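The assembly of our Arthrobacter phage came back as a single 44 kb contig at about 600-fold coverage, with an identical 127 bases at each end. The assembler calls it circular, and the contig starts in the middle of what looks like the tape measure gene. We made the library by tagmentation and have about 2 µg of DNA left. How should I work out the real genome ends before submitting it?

Predict the ends from related phages, then confirm them by Sanger sequencing directly from genomic DNA. The 127 bases almost certainly reflect the assembler's k-mer overlap. Tagmentation misses physical ends, so PhageTerm will not be reliable with these reads.

1. Remove one copy of the overlap and compare the genome with relatives in PhagesDB. Many Arthrobacter phages of this size have short 3′ cohesive overhangs, usually just upstream of the small terminase gene. A local coverage dip would support that position.
2. Design two primers facing the predicted ends, each 150 to 250 bases away. Sequence unamplified DNA, allowing roughly 500 ng per reaction after checking with your facility. Abrupt stops mark the ends, often with an extra untemplated A.
3. Compare both stops with the circular assembly. Bases lying between them represent a 3′ overhang, while a short overlap indicates a 5′ overhang and a long one a terminal repeat. Confirm cohesive ends by ligating 50 ng, amplifying across the junction and sequencing.
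4. If there are no stops or close relatives, use the remaining DNA for a ligation-based Nanopore library, or a mechanically sheared Illumina library with PhageTerm. Either can reveal repeats or headful packaging.

Reorient the genome to its left end, or by convention near the small terminase if circularly permuted. Finally, remap the reads to check the rejoined tape measure gene.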